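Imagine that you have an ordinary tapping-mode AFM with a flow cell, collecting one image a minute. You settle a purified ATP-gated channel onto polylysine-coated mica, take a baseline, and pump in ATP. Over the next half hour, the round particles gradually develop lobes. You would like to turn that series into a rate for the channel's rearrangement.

That rate might belong to the mounting. A coating that holds a channel still may also hinder its subunits or sequester ATP, whichever microscope you use. Repeat the experiment on uncoated mica, soaked for 30 minutes in 1 M KCl, 10 mM Tris-HCl, pH 8.0, and rinsed into imaging buffer. Let particles shift between scans, then align and average about ten per time point. If they smear or wash away, try a supported bilayer. The mechanism is unsettled, so match buffer and flow across surfaces. A change completed within one image needs faster scanning.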